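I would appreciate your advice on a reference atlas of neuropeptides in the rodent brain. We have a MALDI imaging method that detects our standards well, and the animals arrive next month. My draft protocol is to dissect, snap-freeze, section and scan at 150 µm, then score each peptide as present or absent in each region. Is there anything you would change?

I would change the collection so that each brain is heated before it is frozen. Cold merely pauses the enzymes that digest neuropeptides, whereas heat disables them for good. With your draft, an enkephalin could persist in one region and nearly disappear from its neighbor, and the atlas would record that as anatomy.

Have a conductive heat stabilizer waiting at 95 °C. Load the intact, fresh brain, evacuate the holder, and start the structure-preserving program for fresh tissue no later than one minute after decapitation. Use identical timing throughout. Allow the complete cycle so that heat reaches the center, and only then freeze for storage at −80 °C. The modest drying and distortion should not trouble your resolution.

Gains are often severalfold, but they are not well established for every peptide. Check yours against a few snap-frozen brains by calculating substance P(1–9) divided by intact substance P in each region. You want less fragment together with more parent. Finally, label blank regions as "not detected" rather than "absent."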